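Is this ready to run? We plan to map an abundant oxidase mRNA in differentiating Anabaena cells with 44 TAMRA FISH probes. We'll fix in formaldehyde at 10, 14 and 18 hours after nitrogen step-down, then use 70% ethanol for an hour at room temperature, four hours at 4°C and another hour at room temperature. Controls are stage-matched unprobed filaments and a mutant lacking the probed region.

**Best answer:** You are sending probes into cells that are building an extra wall, and any barrier that excludes a detection reagent can make its target look absent. That requires the barrier to be tight when you fix. With this protocol, heterocysts go blank around 24 hours, probably because the new envelope resists permeabilization, and mature ones label again at 48. A series spanning that gap can falsely suggest that expression stops and restarts.

Your last collection is at 18 hours, though, and labeling is reliable until about 20. Every sample falls in the period when the method works.

Run it as written, with no extra time points or harsher treatment. Pick out proheterocysts by their reduced pigment fluorescence, and compare them with your planned controls.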